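Dear student,

A repressible promoter is meant to reveal what a fungal gene does by letting you turn it off. Yet the engineered strain can be impaired with the gene still on, possibly through lost native regulation, and switching off then reveals only part of its role.

Similarly, a fluorescent tag is meant to be the harmless comparison for a toxic protein. It can itself kill vulnerable cells, probably through expression stress, making the protein look mild. Each reference already contains some of the outcome. Now consider your plan.

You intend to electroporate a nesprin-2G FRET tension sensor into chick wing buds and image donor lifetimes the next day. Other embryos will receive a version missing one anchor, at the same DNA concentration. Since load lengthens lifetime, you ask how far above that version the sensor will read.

Your zero is engineered too, like the strain and the tag. If the engineering lengthens its lifetime, you will underestimate tension or dismiss a working sensor.

I cannot promise even the sign. Truncated controls generally read shorter, but those for nesprin-2G and NEMP1 read longer in mouse limb buds. For chick, that is only grounds for suspicion.

Compare the means, including a donor-only construct, after separating out the fast, probably autofluorescent decay using a whole-field fit. Accept your control if it localises correctly, is stable across regions and reads shorter, and if Rho-kinase inhibition moves the sensor at least partway towards it. Otherwise, compare the full-length sensor with itself across treatments.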